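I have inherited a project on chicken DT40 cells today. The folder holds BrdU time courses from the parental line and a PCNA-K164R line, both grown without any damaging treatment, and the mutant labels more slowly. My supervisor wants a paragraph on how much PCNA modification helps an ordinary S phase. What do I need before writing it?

A K164R curve reflects both lost modification and an altered protein. In fission yeast the altered protein probably dominates: deleting Rad18 does not reproduce the bulk slowdown, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce the reduced DNA-bound Polε. Losing ubiquitylation there more subtly delays late regions, lowers loaded PCNA and adds single-stranded gaps.

Reports vary, so I must test DT40 itself. I will add ligase knockouts, crediting ubiquitylation only where RAD18 loss shares the defect and the double mutant is no worse. Meanwhile I will write only that the allele impairs replication and is probably hypomorphic.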